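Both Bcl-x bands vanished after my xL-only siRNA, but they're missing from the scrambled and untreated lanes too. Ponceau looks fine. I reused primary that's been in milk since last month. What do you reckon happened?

I reckon your primary has gone off. A month in milk, even in the fridge, is long enough for microbes to grow and the antibody to lose activity, and each reuse depletes it further. The siRNA can't explain blank untreated lanes, and the Ponceau says loading and transfer broadly worked, so your knockdown result may well still be on that membrane.

Wash it in TBST (rewet it in methanol first if it's PVDF and has dried), reblock, and incubate overnight at 4 °C with primary freshly diluted from stock. Use your usual dilution, typically 1:1,000, followed by fresh secondary and ECL. There's no need to strip it.

If it's still blank, check these in order:

- The detection may have failed. Probe for actin or tubulin with an antibody from the same host species, using the same secondary. If that's blank too, check the secondary's species, replace the ECL and keep azide out of the HRP step. A microlitre of secondary in a little ECL should glow in the darkroom, which you can check right now.
- Small proteins may have been lost. Bcl-xL runs near 30 kDa and xS near 20 kDa, so look at that part of the Ponceau specifically. If it's bare, rerun on a 12 to 15% gel and transfer to 0.2 µm membrane for about an hour at 100 V in a cold tank.
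- The antibody stock or the lysates may have deteriorated. Run 30 µg of a lysate that worked before beside these samples. If only the old one gives bands, make new lysates with fresh protease inhibitors. If neither does, try a new vial of antibody.

Once the bands are back, you want xL reduced against scrambled and relative to xS, which may itself rise or fall somewhat even with an xL-only siRNA. Take a longer exposure too, as xS is usually much fainter. For reuse, keep the primary at 4 °C in 5% BSA in TBST with 0.02% sodium azide.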